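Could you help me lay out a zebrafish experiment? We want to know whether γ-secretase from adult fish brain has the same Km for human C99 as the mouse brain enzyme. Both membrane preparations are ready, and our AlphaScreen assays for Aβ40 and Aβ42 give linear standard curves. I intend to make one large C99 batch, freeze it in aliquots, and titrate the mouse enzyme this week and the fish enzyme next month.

Make C99 on the day of each experiment, and titrate both species side by side from that eluate. Storage at −80°C, particularly past a week, can introduce scatter, lags and steps at low substrate while sparing maximal activity. On your schedule, substrate age could pass for a species difference. The probable explanation is that beads bind separate molecules within an Aβ aggregate, exaggerating small amounts of product. Your synthetic standards would stay linear regardless.

1. While purifying, solubilize both membrane preparations in freshly made 1% CHAPSO, dilute, and hold at 37°C for two to three hours to improve activity.
2. Elute, neutralize and quantify the C99, and begin the reactions at once in 0.25% CHAPSO.
3. Set the incubation from a time course for each species. Allow for initial delays of around 10 minutes for Aβ40 and 30 for Aβ42. Read promptly, since aggregation continues as samples wait.
4. Bring C99 below 5 nM by dilution and put the same amount in the standards, because it competes for the N-terminal antibody. If Aβ would drop beneath the linear range, roughly 0.25–20 nM, dilute less and calibrate at that higher C99 level.
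5. Run dilution series of real fish and mouse reactions, especially those with the least substrate. Multiply each calculated concentration by its dilution factor and look for agreement within replicate error. If no range agrees, repeat with new C99. Additional wells would only repeat the bias.
6. Fit the accepted rates to v = Vmax[S]/(Km + [S]). Give separate apparent Km values for each product, because the Aβ40 share declines as substrate rises. Consider cooperativity only if lags or steps recur with fresh material.

The storage warning comes from a single laboratory, and aggregation is an inference. Nobody has established a safe storage period, so put any frozen stock through step 5 before trusting it.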